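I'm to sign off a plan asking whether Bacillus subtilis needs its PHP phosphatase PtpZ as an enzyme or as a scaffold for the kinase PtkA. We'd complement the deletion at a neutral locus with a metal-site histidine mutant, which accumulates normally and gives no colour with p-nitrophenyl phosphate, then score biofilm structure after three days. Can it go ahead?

Most people would ask about protein stability, but normal accumulation covers that.

I'm more bothered that a damaging treatment is being counted as total removal. Whatever escapes can achieve a lot, given time. Heavily irradiated soil can harbour a few living bacteria, which may multiply on rewetting and be counted as the strain that someone added.

My survivor would be catalysis missed by the colour test, with three days to work on PtkA. Normal biofilms would then persuade me, wrongly, that catalysis is unnecessary. For PtpZ that's only a suspicion, but one PHP enzyme lacking a metal-binding histidine is inactive on artificial substrates and still dephosphorylates its kinase in an endpoint assay.

So rescue suggests scaffolding only if the mutant is inactive on PtkA itself. I'll add a catalytic arginine-to-alanine mutant and give each protein two hours with autophosphorylated PtkA, under conditions where wild type works well. Phosphotyrosine per unit kinase should stay at the no-enzyme level. A mutant that passes goes into the deletion, where I'll also check that PtkA remains hyperphosphorylated.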